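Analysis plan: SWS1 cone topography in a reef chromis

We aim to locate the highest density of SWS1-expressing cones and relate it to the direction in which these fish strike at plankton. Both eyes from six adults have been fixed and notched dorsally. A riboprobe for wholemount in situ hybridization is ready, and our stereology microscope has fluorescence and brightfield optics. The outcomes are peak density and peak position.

The usual approach would be to hybridize every retina and count labelled cells, but this can understate density and misplace peaks, probably because processing detaches photoreceptors in patches. Shrinkage correction cannot replace them. We will therefore leave one retina per fish unhybridized and take both outcomes from it.

The hybridized partner will establish identity. In intact areas throughout the retina, we will check against brightfield that SWS1 is confined to single cones and present in virtually all of them.

If so, we will count single cones in the unhybridized wholemount by optical fractionator at about 200 systematic random sites, targeting a coefficient of error under 0.1 and sampling peaks more finely. Density will be count divided by frame area in mm², smoothed with a Gaussian kernel matched to grid spacing. Because the shortfall is poorly characterized across species, we will report regional ratios of labelled to morphological density.

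If SWS1 marks only a localized subset of single cones, we will map the label, confirm its pattern across fish, and present those densities as probable underestimates.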